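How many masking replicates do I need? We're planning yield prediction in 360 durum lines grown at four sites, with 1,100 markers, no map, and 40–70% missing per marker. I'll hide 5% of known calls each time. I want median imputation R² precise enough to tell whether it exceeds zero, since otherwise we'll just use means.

Best answer: Look first at what you'd be replicating, a piece-by-piece score for data that get used collectively. However precise, such a score can miss collective value, probably because slivers of information accumulate over many pieces. You could establish beyond doubt that the typical marker is barely recovered, choose means, and still end up with poorer yield predictions, which draw on relationships across all 1,100.

An R² of about zero is no reason to drop an imputer for this job. Your range of missingness is where forests and their kin tend to look worst on recovery and help most with prediction. Put the replication into trait cross-validation. Impute all lines together without yields, then run, say, ten repeats of fivefold validation, reusing the folds for random forest, expectation maximization and means. Choose on the paired differences in predictive correlation, adding repeats if the ranking is unstable.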